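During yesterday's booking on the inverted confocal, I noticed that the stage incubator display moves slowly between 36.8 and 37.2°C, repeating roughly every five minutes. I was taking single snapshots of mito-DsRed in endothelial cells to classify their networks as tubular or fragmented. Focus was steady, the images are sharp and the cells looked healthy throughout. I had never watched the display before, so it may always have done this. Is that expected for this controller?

Yes, a slow swing of 0.2°C either side of 37°C is normal for a stage incubator. The controller adds heat when its sensor reads low and eases off when it reads high, and because the chamber takes time to respond, the temperature overshoots slightly each way. The exact tolerance depends on the model, but a small, regular cycle centred on the set point is ordinary behaviour.

Yesterday's images are fine to use. A variation that small is not a plausible reason for endothelial mitochondria to switch between tubular and fragmented, and the medium probably fluctuates less than the display does, since liquid warms and cools slowly. The usual nuisance from temperature cycling is focus drift during long movies, whereas you took single snapshots with steady focus and healthy cells.

There is no need to adjust the controller or repeat the session. Note the set point of 37°C and the displayed range for your methods, use the same settings next time, and go ahead with classifying the networks.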